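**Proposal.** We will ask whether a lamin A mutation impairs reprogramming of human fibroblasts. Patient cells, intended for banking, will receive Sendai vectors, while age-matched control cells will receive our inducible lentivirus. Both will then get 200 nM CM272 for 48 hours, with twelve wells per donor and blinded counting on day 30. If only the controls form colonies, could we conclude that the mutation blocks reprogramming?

**Review.** The drug is the same in both groups, but only one group's delivery system needs to keep replicating. A shared treatment isn't a controlled variable if it provokes a cellular defence to which one system is especially exposed. It can create the entire difference between groups.

CM272 induces interferon response genes in fibroblasts, which threatens the Sendai RNA in your patient cells. Meanwhile it should be raising your control counts. You could obtain a striking disease phenotype from a mutation that has no effect on reprogramming, and have nothing to bank.

That conclusion would therefore be unsupported. CM272 given after Sendai can by itself abolish colonies, probably through the antiviral response, while it roughly triples lentiviral yield with no change in transgene expression. Twelve wells would most likely just repeat the artefact. Please use one vector for all donors. Either run Sendai without CM272, or use episomal plasmids and treat after transfection, with vehicle wells for each donor. Both routes give integration-free lines and allow a fair comparison of colonies per cell seeded.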